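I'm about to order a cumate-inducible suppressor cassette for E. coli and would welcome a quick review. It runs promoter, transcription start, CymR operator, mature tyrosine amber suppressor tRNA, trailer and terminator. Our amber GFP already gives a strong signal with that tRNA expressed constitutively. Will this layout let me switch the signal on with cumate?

It may never switch on. Operator RNA attached ahead of a tRNA can destroy its activity, and RNase P is no guarantee of removal. Before ordering, add a hammerhead ribozyme after the operator, with its 5′ arm complementary to the tRNA's beginning. Leave no gap before the tRNA, so that self-cleavage exposes its correct first nucleotide. Using a natural leader instead is still only an idea. Because the ribozyme solution has little testing across systems, also order your original and a noncleaving mutant, and compare all three with and without cumate.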